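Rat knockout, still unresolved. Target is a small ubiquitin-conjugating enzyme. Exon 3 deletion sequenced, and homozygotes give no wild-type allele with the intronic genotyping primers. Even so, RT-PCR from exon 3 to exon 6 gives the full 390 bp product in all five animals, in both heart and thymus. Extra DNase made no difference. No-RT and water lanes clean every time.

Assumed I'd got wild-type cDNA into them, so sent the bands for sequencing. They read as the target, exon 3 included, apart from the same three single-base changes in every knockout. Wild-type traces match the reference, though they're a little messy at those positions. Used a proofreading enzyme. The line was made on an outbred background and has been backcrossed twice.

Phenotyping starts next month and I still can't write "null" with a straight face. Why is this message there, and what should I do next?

That message almost certainly comes from a transcribed retrocopy, a spliced copy of the gene elsewhere in the genome. It keeps both primer sites, and DNase and no-RT controls can't exclude its RNA. The three changes are its signature: knockouts show only the copy, while wild types show both, hence the messy traces. Wild-type contamination would match the reference.

- Run the same primers on knockout genomic DNA. A 390 bp product carrying the three changes confirms an intronless copy.

- BLAT your sequence against the rat genome. No hit wouldn't exclude it, since your outbred background may carry a copy the reference lacks.

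- Make the RT-PCR gene-specific by placing primer 3' ends on the differing bases, keeping one primer in exon 3. Knockouts should be blank. Or, if one change destroys a restriction site, digest your current products, and only wild types should show cutting there. If discrimination is poor, deep-sequence the amplicon and count each version.

- Amplify across the deletion from flanking exons and sequence the shorter product, to check that the remaining message is frameshifted or loses essential sequence.

- Translate the copy and blot knockout tissue. With so few changes it could make active enzyme, though a transcript alone doesn't show that. Antibodies may not distinguish it or related E2s, so a residual band may need mass spectrometry.

You can write "null allele" once the targeted locus demonstrably makes no functional message. If the copy's reading frame is intact, report it and genotype the colony for it before choosing cohorts, because it may still be segregating and could mask your phenotype.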